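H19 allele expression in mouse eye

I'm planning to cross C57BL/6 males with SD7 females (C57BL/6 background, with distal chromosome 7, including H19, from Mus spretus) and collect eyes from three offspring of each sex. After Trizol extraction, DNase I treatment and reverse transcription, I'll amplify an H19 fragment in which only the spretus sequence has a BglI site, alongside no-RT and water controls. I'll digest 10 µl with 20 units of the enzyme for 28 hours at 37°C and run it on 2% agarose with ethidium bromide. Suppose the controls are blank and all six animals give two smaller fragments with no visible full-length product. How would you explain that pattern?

Each offspring inherits spretus H19 from its mother and C57BL/6 H19 from its father. The blank controls indicate that the product comes from RNA. Could the digest misreport the allele? Cutting clearly occurred, and the C57BL/6 product lacks the site, so it would remain full length. Star activity during the long incubation would be very unlikely to convert it completely into the same two clean fragments.

The detectable product is therefore all spretus-derived. H19 is expressed from the maternal allele in the eyes of both sexes, with the paternal allele silent within the gel's sensitivity, as expected for normal imprinting.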